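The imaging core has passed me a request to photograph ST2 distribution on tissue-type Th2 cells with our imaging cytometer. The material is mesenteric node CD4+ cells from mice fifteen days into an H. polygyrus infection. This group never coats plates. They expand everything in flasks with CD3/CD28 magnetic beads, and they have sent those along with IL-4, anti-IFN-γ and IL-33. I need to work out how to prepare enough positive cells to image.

Beads engage the same receptors as antibody-coated plates, so I expect the same trouble. In worm-primed cells, CD3/CD28 stimulation cuts ST2+ frequency and number despite added IL-33. I will leave the beads out and give five days of human IL-2 (100 U/mL) and mouse IL-33 (25 ng/mL), which is enough to make the cells tissue-resident-like. The IL-4 and anti-IFN-γ can go back unopened, and ordering TSLP for yield makes sense only with IL-25. Since I am extrapolating to beads, I will keep one bead-treated control and compare GATA3+ST2+FOXP3− counts.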